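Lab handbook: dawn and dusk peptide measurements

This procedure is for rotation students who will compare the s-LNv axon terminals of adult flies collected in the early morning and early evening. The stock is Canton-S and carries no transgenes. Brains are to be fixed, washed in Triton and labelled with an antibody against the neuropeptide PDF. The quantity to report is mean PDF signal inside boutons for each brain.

Fixing and staining these terminals is a concern when thin filopodia are being scored, as many can drop out of sight. Here the target is untagged peptide inside boutons. An antibody must enter the cell to reveal it, so the standard procedure applies.

1. Fix heads in 4% paraformaldehyde, pH 7.5, for 50 minutes at room temperature with gentle agitation. This preserves gross shape, whereas leaving them still on ice deforms about three quarters of brains.
2. Dissect the brains and wash them in buffer containing Triton. The detergent gives antibodies access to the peptide.
3. Apply anti-PDF, wash, apply fluorescent secondary antibody and wash again. Use the same solutions and timings for both collections so that their signals are comparable.
4. Mount every brain in the same medium, since the choice affects measured morphology.
5. Acquire stacks at identical settings without saturation, which would conceal differences in brightness.
6. Measure background-subtracted bouton signal on coded files to avoid bias, and use these fixed samples for the morning and evening comparison.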